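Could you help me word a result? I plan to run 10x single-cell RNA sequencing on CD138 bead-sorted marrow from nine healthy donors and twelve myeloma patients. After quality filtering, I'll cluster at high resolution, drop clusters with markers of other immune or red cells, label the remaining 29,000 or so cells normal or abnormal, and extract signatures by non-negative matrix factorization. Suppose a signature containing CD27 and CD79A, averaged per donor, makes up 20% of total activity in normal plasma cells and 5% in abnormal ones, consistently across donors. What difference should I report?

Report a fall of 15 percentage points, or a fourfold lower share of activity. You could write: "A signature containing CD27 and CD79A accounted for a mean of 20% of total signature activity in normal plasma cells and 5% in abnormal plasma cells, consistently across donors." Add a confidence interval and a test that treats donors as the replicates, accounting for pairing where a patient contributes both populations.

Since memory B cells also express these genes, could stray B cells be inflating the normal value? They would have to form a substantial part of the normal group in donor after donor. CD138 selection depletes them, and those remaining have MS4A1, abundant HLA class II and little of the plasma cell secretory programme, so they form separate clusters that your filtering removes. A few stragglers could not supply 15 points.

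Normal plasma cells themselves express CD27 and CD79A, and both are commonly reduced in myeloma, so the difference fits the biology of the cells you intend to compare.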